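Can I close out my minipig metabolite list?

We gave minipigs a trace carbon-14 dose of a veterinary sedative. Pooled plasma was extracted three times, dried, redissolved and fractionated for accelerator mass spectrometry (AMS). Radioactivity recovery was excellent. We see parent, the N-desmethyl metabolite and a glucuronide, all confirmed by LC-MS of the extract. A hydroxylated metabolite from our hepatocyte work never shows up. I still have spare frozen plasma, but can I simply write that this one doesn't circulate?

Best answer: First run LC-MS on that spare plasma with as little preparation as possible. Your workup could have turned the hydroxylated metabolite into the N-desmethyl one, since N-hydroxymethyl intermediates can shed formaldehyde. If the label stays in the product, recovery remains excellent and the profile looks ordinary. Your LC-MS confirmation used the same extract, so it would share the error.

1. Keep those spare tubes untouched. In future, always reserve some before pooling.

2. List metabolites from incubations and earlier dosing in any species, plus their likely breakdown products. If your glucuronide derives from the missing compound, that is another reason to look, though it doesn't prove that the precursor circulates.

3. Thaw aliquots spanning the profiled times, do one cold protein precipitation and skip evaporation. Promptly run high-resolution LC-MS beside the fully processed extract. Search for all candidates, including parent plus 15.995 Da and parent minus 14.016 Da, confirming by retention time and fragments.

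4. Compare each metabolite-to-parent signal ratio between preparations. Disappearance after full processing indicates an artifact. To see whether the compound converts, spike your hepatocyte incubate into blank plasma and prepare it both ways.

5. If you have validated assays, divide assay AUC by radioprofile AUC over the same interval for parent and for N-desmethyl. A distinctly lower ratio for N-desmethyl suggests inflation. Matching ratios can't exclude conversion that is small or common to both methods.

6. Report anything found only in fresh aliquots as circulating but unquantified, and its product as a possible sum of both. LC-MS responses vary between compounds, so a concentration requires a calibrated assay with stability controls.

The evidence for this problem comes from a single drug, with the responsible step and size of the loss unknown, so let your own comparison decide. Until then, write "not detected in processed extracts."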